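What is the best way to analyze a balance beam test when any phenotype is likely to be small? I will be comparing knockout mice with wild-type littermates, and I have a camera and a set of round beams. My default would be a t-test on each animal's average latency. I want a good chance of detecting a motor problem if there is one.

Score whether each mouse actually walks, on several diameters, alongside latency and hindlimb slips. Animals from at least one mildly affected line often crawl at roughly walking pace, which lets their deficit escape a latency test.

After two training days, record three trials apiece on 12, 10, 8 and 6 mm beams. Fix your categories in advance and score blind. You might call belly dragging or side clasping a crawl, and a fall, jump or rescue a failure. One analysis counts mice that walk at least two of three trials and compares genotypes by Fisher's exact test, using 0.0125 as the threshold for four diameters.

Is this certain to uncover something? No. Outcomes differ from lab to lab. Some lines crawl but are slower anyway, and others show a deficit only on the thinnest beam. Check yours by comparing latencies between genotypes, and between crawls and walks, at each size.

If knockouts are clearly slower or slip more, keep those measures and report style beside them. If they walk less often with ordinary latencies, make walking success a main outcome.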